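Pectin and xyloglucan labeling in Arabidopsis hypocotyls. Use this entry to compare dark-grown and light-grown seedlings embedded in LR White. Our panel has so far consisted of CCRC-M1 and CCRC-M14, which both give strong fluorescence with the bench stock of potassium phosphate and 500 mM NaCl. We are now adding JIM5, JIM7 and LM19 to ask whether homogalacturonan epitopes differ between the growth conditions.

1. Prepare a second buffer of 10 mM potassium phosphate, pH 7.2, with 100 mM NaCl (5.84 g/L). The bench stock can make JIM and LM labeling weak or irreproducible, understating the pectin epitopes.
2. Mount sections for the new antibodies on their own slides, so the CCRC pair can stay in bench stock.
3. **Use the 100 mM buffer for all JIM and LM washes and for diluting the anti-rat secondary.** The primary must remain attached through both. Using it for blocking and primaries is also prudent.
4. Treat both seedling groups identically and record the buffers, or a salt difference could pass for a light response.
5. If the rat antibodies look faint beside the mouse CCRC pair, test salt first. Process adjacent sections at 100 and 500 mM with all else equal, including positive tissue and no-primary controls for background. The lower value is one laboratory's unoptimized choice.
6. Repeat earlier labeling if specific signal improves. Investigate the antibodies if positive tissue fails in both buffers. Infer few accessible epitopes only when the specimen stays faint beside a bright control at 100 mM.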